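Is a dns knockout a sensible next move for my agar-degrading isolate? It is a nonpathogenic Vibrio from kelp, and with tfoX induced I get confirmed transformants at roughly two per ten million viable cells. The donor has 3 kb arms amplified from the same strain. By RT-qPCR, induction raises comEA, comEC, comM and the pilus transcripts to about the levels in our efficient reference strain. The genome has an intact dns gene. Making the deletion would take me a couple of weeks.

Yes, go ahead. The usual reason to hold off is that some weak transformers lack sufficient QstR, a regulator often controlled by quorum sensing. In those strains, TfoX alone leaves comEA, comEC and comM poorly expressed, and adding qstR to the plasmid is the quicker thing to try. Your RT-qPCR shows that those very genes induce normally. QstR is doing its job there, so loss of donor DNA is the reasonable next suspect.

Make the deletion and verify it by PCR. Then transform parent and mutant side by side in several independent cultures, with identical induction and 300 ng of the same donor. For each culture, divide resistant colonies by viable cells, correcting for dilution, and compare on a log scale. Include no-DNA controls. Record any blank result as below one divided by the viable cells screened.

While you are cloning, you can incubate donor with culture supernatant and look for degradation on a gel. Slower degradation and more transformants in the mutant would support Dns as the obstacle.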